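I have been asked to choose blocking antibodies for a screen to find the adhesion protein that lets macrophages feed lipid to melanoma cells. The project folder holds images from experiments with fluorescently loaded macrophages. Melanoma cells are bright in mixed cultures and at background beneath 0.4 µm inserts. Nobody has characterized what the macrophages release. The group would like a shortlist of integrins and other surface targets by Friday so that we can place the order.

The whole screen assumes that contact is required, and only the insert supports that assumption. Its membrane passes albumin and exosomes but may stop large microvesicles or budded lipid droplets. If those carry the label, we would be hunting for a junction that transfer does not need. Before ordering, I need to test unfiltered conditioned medium.

1. I will label and wash macrophages, save the last wash, and leave them in dye-free medium for about 24 hours.
2. I will clear that medium at 300 × g for five minutes, retain any floating fat, and verify under the microscope that it is free of cells. This handling matters most, because sterile filtration, harder spins, or freezing could remove or damage the carriers I am looking for.
3. Melanoma cells in a 24-well plate will receive about 500 µL per well. Parallel wells will get 0.4 µm inserts at a matched donor-to-recipient ratio, direct co-culture, or the saved wash.
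4. Further wells will get the same medium after 0.4 µm filtration, which separates the effect of filtering from dose and timing. I will also filter albumin-bound probe alone to check adsorption.
5. I will image at 6 and 24 hours, continue if signal is still emerging, and confirm internalization with confocal stacks.
6. Using background-subtracted intensities, I will estimate the fraction lost as 1 − (filtered signal / unfiltered signal).

If only unfiltered medium transfers label among the separated formats, contact is unnecessary, and I will propose studying released particles first. If the repeated inserts work too, at least some carriers are small. If both fail while direct co-culture works, the adhesion screen has a reasonable basis.

The size explanation rests on limited, qualitative evidence, so I would isolate and image particles before naming a new target. The antibody order should wait for this plate.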